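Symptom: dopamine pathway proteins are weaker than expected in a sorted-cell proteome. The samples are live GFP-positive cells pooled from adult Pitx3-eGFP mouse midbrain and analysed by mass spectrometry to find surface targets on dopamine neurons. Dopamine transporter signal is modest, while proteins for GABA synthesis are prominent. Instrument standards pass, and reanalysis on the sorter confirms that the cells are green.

Likely cause: The reporter includes Dat-low neurons, around half lacking dopamine machinery. Dissociation and sorting can swell their share from roughly a tenth to more than half, and viability gating will not remove them.

Check: That estimate rests on little evidence, so count TH and Slc6a3 (Dat) in individual green cells, both after sorting and in age-matched sections including the midline.

Fix: Collect cells positive for both GFP and a Dat-Cre-driven red reporter, accepting the loss of Dat-low dopamine subtypes, and repeat the counts. Relabel existing samples as Pitx3-expressing neurons.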